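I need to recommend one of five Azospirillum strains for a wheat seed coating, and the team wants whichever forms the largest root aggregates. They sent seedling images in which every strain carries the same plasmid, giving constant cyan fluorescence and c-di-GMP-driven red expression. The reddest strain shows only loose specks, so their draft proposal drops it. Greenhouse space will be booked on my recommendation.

We could be discarding our best candidate. That strain expresses the sensor most, which may itself break up aggregates, and remeasuring in cyan would not undo that. The evidence for this effect is limited, so I'll test it before choosing. I'll inoculate separate seedlings with versions carrying only constitutive GFP, match dose and timing, and rank all five from those plants, zeros included. Red-to-cyan ratios enter my recommendation only for strains whose aggregate size, number and compactness agree between versions. The reddest gets checked first.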